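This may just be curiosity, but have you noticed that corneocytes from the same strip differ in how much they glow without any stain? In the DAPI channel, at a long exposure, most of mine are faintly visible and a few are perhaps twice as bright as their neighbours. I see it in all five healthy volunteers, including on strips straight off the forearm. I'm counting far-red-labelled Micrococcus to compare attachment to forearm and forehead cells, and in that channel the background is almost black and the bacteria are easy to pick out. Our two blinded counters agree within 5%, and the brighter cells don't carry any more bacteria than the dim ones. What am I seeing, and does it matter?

You're almost certainly seeing normal autofluorescence, and it doesn't matter for your assay. Corneocytes are packed with keratin and other cross-linked proteins, and these, together with oxidation products, give a weak blue glow under UV or violet excitation.

A twofold difference between neighbours is unremarkable. The simplest explanation is thickness, since strips often lift two stacked cells or a folded one, which would give about double the signal. Cells also differ somewhat in maturation and oxidation. If you're curious, look at a few bright ones in phase contrast or DIC for a second outline or a folded edge.

You've already made the checks that count. The glow is there on fresh strips from every volunteer, so your incubation isn't causing it. It doesn't intrude on the far-red channel or track with attachment, and your counters agree well.

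Carry on as you are, and keep an image of a strip without bacteria at your far-red settings to document the background. You could even use the blue glow to outline cells and express counts per unit area, which is useful because forehead corneocytes are generally smaller than forearm ones. Just take the far-red image first, so that the long exposure doesn't bleach your label.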